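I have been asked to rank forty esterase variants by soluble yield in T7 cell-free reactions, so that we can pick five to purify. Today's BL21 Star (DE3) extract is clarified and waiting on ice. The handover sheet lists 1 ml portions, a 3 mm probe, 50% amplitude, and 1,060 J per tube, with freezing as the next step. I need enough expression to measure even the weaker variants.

That energy is about twice the 540 J/ml that typically suits this setup. Direct freezing works for optimally lysed BL21 Star, but here it would lock in reduced activity, and my weaker variants might fall below detection. I will give the supernatant a run-off incubation of one hour at 37°C, spin it at 12,000 × g for 10 minutes at 4°C, and flash-freeze the new supernatant. How much activity returns is uncertain, so I will keep an untreated aliquot and compare the two using the parent esterase before screening.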